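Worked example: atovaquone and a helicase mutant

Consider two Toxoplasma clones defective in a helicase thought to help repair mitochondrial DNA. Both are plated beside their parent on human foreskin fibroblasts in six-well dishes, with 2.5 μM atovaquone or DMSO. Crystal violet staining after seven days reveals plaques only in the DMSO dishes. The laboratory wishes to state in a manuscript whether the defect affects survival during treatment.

It is too early to call these strains equally sensitive. An unbroken monolayer can conceal many living parasites whose growth has been slowed by the drug. Repeat the assay with about twelve days of uninterrupted exposure, because an early washout would test recovery instead.

1. Inoculate about 500 tachyzoites per well. After 4–5 hours, remove uninvaded parasites and add atovaquone or DMSO to separate dishes.
2. Inspect spare treated dishes microscopically on days 5 and 7. Healthy vacuoles grouped without clearing are the signal to continue.
3. Fix one treated set on day 5 to reveal rapid growth, and fix DMSO dishes on days 5–7.
4. Leave the main treated dishes unmoved until about day 12, then fix them together in methanol and stain.
5. Count all plaques, however small. Divide each strain's treated count by its DMSO count, multiply by 100, and give both endpoints.

Plaques confined to the later reading suggest tolerance. Only one mutant lineage underpins this schedule, so let the spare dishes guide the final day.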